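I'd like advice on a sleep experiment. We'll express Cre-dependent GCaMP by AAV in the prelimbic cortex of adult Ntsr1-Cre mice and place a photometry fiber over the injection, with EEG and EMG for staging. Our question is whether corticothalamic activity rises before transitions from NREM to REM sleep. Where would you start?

Start by identifying the cells, which the fiber cannot do. Here, one lab's Ntsr1-Cre mice label mainly layer 6 corticothalamic neurons, while another's label accumbens-projecting layer 5a neurons instead. Either could produce convincing sleep signals.

Check which founder you hold, then give two or three mice a Cre-dependent reporter. Antibody-stain it together with the layer markers calbindin, Ctip2 and FoxP2. Compare cell counts within and above layer 6, and axons in mediodorsal thalamus and accumbens. If labeling favors layer 6 and thalamus, implant your cohort. If it misses layer 6, move to FoxP2-Cre and repeat this histology before implanting.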